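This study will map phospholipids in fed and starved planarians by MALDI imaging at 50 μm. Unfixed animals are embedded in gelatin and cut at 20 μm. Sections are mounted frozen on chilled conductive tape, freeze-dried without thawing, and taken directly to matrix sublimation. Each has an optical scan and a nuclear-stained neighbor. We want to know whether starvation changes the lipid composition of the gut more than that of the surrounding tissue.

Preparation will proceed as written, followed by a standard regional analysis. Planarian sections are prone to cracking when they are rinsed and the liquid then evaporates, probably because menisci pull on the walls of fine pores. That situation calls for supercritical CO₂ drying from isopropanol. Our sections are never rinsed or thawed, and their water leaves by sublimation, so there is no retreating liquid surface. Adding isopropanol and liquid CO₂ could also extract the lipids we intend to measure.

1. We will register each ion image to its optical scan and mask folds or knife marks.
2. We will outline the gut and surrounding tissue using the stained neighbor, without viewing the ion maps or group labels.
3. We will recalibrate the spectra, exclude matrix and gelatin peaks, and normalize to total ion current, checking the unnormalized images as well.
4. We will average each lipid's intensity by region and animal.
5. We will compare the log ratio of gut to surrounding tissue between feeding groups, treating animals as replicates and controlling the false discovery rate.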